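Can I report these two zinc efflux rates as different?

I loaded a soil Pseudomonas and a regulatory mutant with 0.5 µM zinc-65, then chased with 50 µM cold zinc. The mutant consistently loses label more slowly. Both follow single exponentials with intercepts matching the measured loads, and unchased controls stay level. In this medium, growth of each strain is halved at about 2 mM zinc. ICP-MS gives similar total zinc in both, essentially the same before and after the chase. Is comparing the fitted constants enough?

Yes, compare them in the usual way.

The time to distrust such a comparison is when the chase approaches a strain's growth-inhibitory concentration and zinc enters faster than it can be exported. The accumulating metal can then inhibit the cells and dilute the tracer inside, making label loss slow because of the dose you chose. Your cells gain essentially no zinc during the chase, so that explanation does not apply. This fits with a dose that is only a fortieth of either strain's half-inhibitory concentration, while still being a hundredfold excess over tracer.

Fit each biological replicate to C(t) = C0 × exp(−kt), and compare k between strains with confidence intervals. Give the initial rate, k × C0, and the fraction of label retained at a common time, with the unchased controls alongside. Your intercepts match the measured loads, so they are not inflating the rates. Describe the result as slower net tracer efflux in the mutant, since some label uptake can continue during a chase. You have no reason to change the concentration.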